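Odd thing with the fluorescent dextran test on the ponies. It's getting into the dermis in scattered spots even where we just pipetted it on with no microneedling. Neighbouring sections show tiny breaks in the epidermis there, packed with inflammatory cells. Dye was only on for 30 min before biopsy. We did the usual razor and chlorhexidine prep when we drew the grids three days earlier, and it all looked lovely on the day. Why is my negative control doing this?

Most likely the prep damaged the epidermis, and dextran is entering through those breaks. Shaved and scrubbed horse skin can still have microscopic ulcers three days later, even when it looks normal. Thirty minutes is too short to pack them with inflammatory cells, so they predate the dye.

The razor, the scrub or both could be responsible. On one pony, compare razor and clipped patches at three days, each with and without chlorhexidine, and include a shaved biopsy without dye. Breaks confined to shaved or scrubbed skin would settle it. If clipped, unwashed skin has them too, look for bites or existing dermatitis.

Next time, clip without touching the blade to the skin and rinse with saline. If close clipping is essential, allow about a week, but confirm an intact epidermis on a pilot biopsy, since healing time is uncertain. Your microneedled sites had the same prep, so recheck those for inflamed breaks before crediting their uptake to the needles.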